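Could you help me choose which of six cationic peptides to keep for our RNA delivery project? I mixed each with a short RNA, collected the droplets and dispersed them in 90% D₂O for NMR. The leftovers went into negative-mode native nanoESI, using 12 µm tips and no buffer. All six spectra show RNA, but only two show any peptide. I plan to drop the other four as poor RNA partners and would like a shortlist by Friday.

Keep all six for now. D₂O can nearly erase peptide signals in negative mode while sparing RNA, apparently by spreading the peptide over many sodium adducts. Your shortlist could simply reflect tolerance of the solvent. Positive charge is not a sufficient explanation, since basic peptides can give strong anions from H₂O.

The deciding experiment is to remake each sample in H₂O at the same concentration. Spray both versions through 12 µm tips, in replicate, recording both polarities from each tip without retuning. For each component, divide the strongest peak's signal-to-noise in H₂O by that in D₂O. A much larger peptide loss in negative mode, with more sodium satellites about 21/z to 22/z apart, points to the solvent.

If you must use the leftovers, try 1 µm tips, ammonium acetate or in-source activation, expecting partial recovery. Activation may break complexes.

Rank the candidates by peptide-to-RNA ratios from quantitative NMR of fully dissolved droplets, because peptide can mask RNA in H₂O spectra. Few peptides have been examined for this effect, so check each of yours.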